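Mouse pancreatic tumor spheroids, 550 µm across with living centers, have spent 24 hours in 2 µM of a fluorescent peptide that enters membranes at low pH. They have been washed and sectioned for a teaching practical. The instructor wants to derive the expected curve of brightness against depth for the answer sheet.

A quick diffusion argument would wrongly rank the rim above the core. For pH-low insertion peptide (pHLIP) variant 3, write signal ≈ adsorption + insertion rate × mean free peptide concentration × time, assuming inserted molecules remain.

Adsorption gives a moderate rim. Around 50-100 µm deep, adsorption and acidity are both weak, leaving a trough. Farther in, acid-driven insertion accumulates all day, outweighing limited supply and making the core much brighter.

Draw that curve, then verify that non-inserting K-pHLIP leaves the core unlabeled, because the pattern is untested beyond one colorectal line.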